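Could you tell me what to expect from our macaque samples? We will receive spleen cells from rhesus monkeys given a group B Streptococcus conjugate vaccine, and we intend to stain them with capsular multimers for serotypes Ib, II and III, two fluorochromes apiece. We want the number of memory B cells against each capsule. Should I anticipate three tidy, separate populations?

Most people would simply count each double-positive cloud. In human PBMCs, that includes B cells binding several serotypes, partly owing to Siglecs, especially Siglec-9. In macaque spleen, treat this as a risk to check. Require exactly one serotype's colour pair, tallying multi-serotype cells apart. Divide a sample among no pretreatment, 10 µg/mL isotype and 10 µg/mL anti-Siglec-9, confirming that the antibody recognises macaque cells. Compare both tallies, since the gate alone may protect your specific counts. Adopt the block if it reduces multi-serotype binding and the isotype doesn't.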